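Calipers closed on a mouse's cheek can register about 100 mm³ where there is almost no tumor. Their jaws take in the surrounding muscle, and the formula calls all of it tumor. Repeating the reading preserves the error, whereas imaging can distinguish the extra tissue from the normal cheek.

Polymer on carbon nanotubes is often measured as weight lost on heating in oxygen. Polyamine-coated tubes probably burn along with their coating, inflating the figure, and a bare-tube blank misses this because bare tubes survive the heat. In both cases, a reading named after one material includes another.

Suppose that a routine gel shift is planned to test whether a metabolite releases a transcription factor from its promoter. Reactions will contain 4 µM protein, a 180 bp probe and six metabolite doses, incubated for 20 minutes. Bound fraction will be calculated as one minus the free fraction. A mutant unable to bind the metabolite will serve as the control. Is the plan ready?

It is not, because subtraction calls every missing molecule bound, and such totals exaggerate their supposed contents. Soluble complex corresponds to tumor or polymer, and any precipitated DNA to muscle or burning tubes. Here the unwanted contribution can also shrink with treatment, so the loss of affinity would be overstated.

A ligand can raise free probe just by preventing nonspecific precipitation. The mutant cannot exclude this, since release and solubilization both require ligand binding. Amend the plan:

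1. Titrate protein against unrelated DNA of similar length. Suspect aggregation if both probes vanish without discrete bands.
2. Measure free probe, complex, smear and wells separately. Divide each by the DNA-only lane's total and record what is missing.
3. Check whether complex falls as free probe rises.
4. Spin out precipitate and measure Kd in solution with no ligand, saturating ligand and a nonbinding analogue.
5. Claim weakened binding only if the change clearly exceeds both replicate uncertainty and the analogue's effect.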